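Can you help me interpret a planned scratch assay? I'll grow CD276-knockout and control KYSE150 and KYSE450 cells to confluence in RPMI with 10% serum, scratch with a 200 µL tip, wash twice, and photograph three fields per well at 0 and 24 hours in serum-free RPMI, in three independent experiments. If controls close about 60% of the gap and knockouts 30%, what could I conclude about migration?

You could conclude that CD276 loss reduces collective migration in these cells, roughly halving gap closure over 24 hours. If that holds across the three experiments in both lines, it supports a role for CD276 in promoting their movement.

Serum withdrawal could mislead you if it killed the knockouts preferentially, but confluent carcinoma lines generally tolerate a day without serum well, and both groups receive the same treatment. Controls closing 60% of the gap are clearly active. Enough death to halve closure in the knockouts should also be obvious in your photographs as rounding, detachment and holes behind the wound edge, so it is an unlikely hidden explanation. Leaving out serum actually helps, because together with confluence it limits cell division, making closure mainly a measure of movement.

Measure the same fields at both times, express closure relative to each starting area, and average the fields so that the three independent experiments are your replicates.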